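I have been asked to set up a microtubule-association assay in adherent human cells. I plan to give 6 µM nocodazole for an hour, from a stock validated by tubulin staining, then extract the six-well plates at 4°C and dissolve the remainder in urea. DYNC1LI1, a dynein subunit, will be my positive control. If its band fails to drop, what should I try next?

Dead drug would be most people's guess, but the staining already vouches for this stock. I am more interested in the fact that my sample is defined only by what won't wash off. Such a measurement pools several contributions, and treatment may enlarge one that an untreated control never reveals. Enzyme immobilisation has this trouble: activity lost from solution is called bound, although shaking with the carrier can also inactivate dissolved enzyme.

My wells will retain nuclei as well as microtubules. If I credit nuclear dynein to microtubules, I will overestimate what survives the drug and might discard a working assay.

In fact, nocodazole raises residual dynein, dynactin, BICD2 and LIS1 even as tubulin falls, apparently because they gather on the nuclear envelope, which withstands detergent. The band shows gains there minus losses from microtubules. So I won't increase the dose. I will reprobe for tubulin and EML4 or MAP4 and make those my positive controls. Then I will stain DYNC1LI1 in vehicle-treated and drug-treated cells, both intact and extracted, looking first for a nuclear ring.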